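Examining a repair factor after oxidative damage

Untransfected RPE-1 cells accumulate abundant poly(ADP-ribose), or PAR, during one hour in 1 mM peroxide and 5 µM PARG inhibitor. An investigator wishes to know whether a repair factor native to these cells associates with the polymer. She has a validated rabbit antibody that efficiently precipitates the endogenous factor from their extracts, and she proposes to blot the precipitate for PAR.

Any PAR found in an immunoprecipitate depends on a supply of polymer in the starting cells. Forced expression of an oxidative stress regulator such as CHD6 can shrink that supply and conceal an association. Here, however, the factor is at its natural abundance, and the very cells to be extracted make ample PAR. Conventional co-immunoprecipitation is therefore appropriate.

Cultures are exposed to the PARG inhibitor with or without peroxide, then lysed in cold 50 mM Tris pH 7.5, 150 mM NaCl, 0.2 mM EDTA, 1% NP-40 and 1 mM DTT, containing protease, PARP and PARG inhibitors. After brief sonication and clarification, an input sample is reserved. The remainder is divided equally between the specific antibody and nonimmune rabbit IgG. Complexes are collected on protein A beads, washed, eluted, and blotted for PAR and for the factor itself.

Enrichment of PAR over the IgG control after damage supports association. It does not establish direct binding, because another protein may bridge the two or the factor may itself be PARylated.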